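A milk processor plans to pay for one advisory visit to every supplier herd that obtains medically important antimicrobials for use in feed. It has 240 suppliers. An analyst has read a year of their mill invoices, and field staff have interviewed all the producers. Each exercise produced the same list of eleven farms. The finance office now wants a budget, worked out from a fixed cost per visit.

An invoice records only what the mill sold, whereas premixes also reach farms directly from veterinarians. Let M be the number of herds obtaining these drugs through mills, and V the number obtaining them only from veterinarians. At cost c per visit, the budget should be c(M + V).

Invoices reveal M herds. If producers recall their mill purchases, interviews reveal M + rV, where r is the fraction of the second group who mention the product. Brief outbreak treatments can go unmentioned, so r may be near zero.

Identical lists therefore imply only that rV = 0. They cannot distinguish V = 0 from r = 0, which makes 11c a minimum.

V has to be measured. Collect all valid prescriptions, including handwritten ones, and sales records from every attending practice. Pair each prescription with a mill delivery, a veterinary sale or no purchase. Count each herd with any purchase or reported use once, set unfilled prescriptions aside, and multiply by c.

V may be about as large as M, doubling the cost. Support for that ratio is slight, so fix the budget from the checked count.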